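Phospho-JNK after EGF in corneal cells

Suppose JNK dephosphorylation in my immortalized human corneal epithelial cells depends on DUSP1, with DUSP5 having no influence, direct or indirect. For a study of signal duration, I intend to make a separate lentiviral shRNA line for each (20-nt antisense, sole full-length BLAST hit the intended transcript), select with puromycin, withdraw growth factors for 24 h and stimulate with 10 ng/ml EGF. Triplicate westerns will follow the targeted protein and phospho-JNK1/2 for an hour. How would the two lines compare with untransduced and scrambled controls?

The DUSP1 knockdown line should show stronger, longer-lasting phospho-JNK1/2, while the DUSP5 line should follow the untransduced and scrambled controls. Provided the hairpins work, each line will also show less of its targeted protein.

In the controls, EGF should raise phospho-JNK from a low baseline to a peak at roughly 10–30 minutes, followed by a decline towards the hour. With DUSP1 depleted, phosphate removal slows, so the peak may be higher and the decline will be delayed. The clearest separation should come at 30–60 minutes, when newly induced DUSP1 would normally be shutting the signal down. Those later lanes are also the best place to judge knockdown, since both phosphatases can be scarce in starved cells.

Because the two genes are related, could the DUSP5 hairpin also lower DUSP1 and prolong the signal? Efficient cleavage would require a near-complete match to the DUSP1 transcript. Your antisense has only its intended full-length hit, and these phosphatases are considerably diverged at the nucleotide level, so their family relationship gives little reason to expect meaningful cross-silencing.

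Since DUSP5 has no direct or indirect influence on JNK here, its band will fall while the phospho-JNK peak and decay remain normal. Only loss of DUSP1 will extend the signal.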